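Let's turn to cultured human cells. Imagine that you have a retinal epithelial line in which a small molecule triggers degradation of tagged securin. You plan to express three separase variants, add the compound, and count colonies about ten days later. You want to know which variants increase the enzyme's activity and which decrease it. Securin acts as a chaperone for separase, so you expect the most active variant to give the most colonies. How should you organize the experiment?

Begin by finding out whether these cells need more separase or less. Securin both supports the enzyme and inhibits it, and a low colony count won't tell you which job is being missed.

Budding yeast shows how this can go wrong. In the W303 strain at 25°C, cells depleted of securin by a degron grow poorly because they have too much separase activity. Adding wild-type separase makes them sicker. The non-phosphorylatable allele esp1-3A partly rescues them, yet it harms cells whose securin gene is deleted. Anyone who treated the degron as a null, short of separase, would probably read that allele backward. We can't assume human cells do the same, so we check for it in our own line.

First, make matched populations carrying either empty vector or a modest extra dose of wild-type separase. This pair matters most, because you know which way you have pushed the enzyme.

Second, express each variant from the same construct at a comparable level. If you have a variant already known to be mildly weakened, include it to show what a push the other way looks like.

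Third, seed equal numbers of cells with and without the degrader, and calculate the fraction that form colonies in each condition.

Fourth, compare extra wild type with empty vector, and only afterward compare the variants with wild type. Your conclusions will say "probably," since a change in localization or binding can also alter colony counts.

Now there are three outcomes to prepare for. If extra separase rescues, that points to a shortage, in line with your original expectation. If it makes no difference, the assay has no reference, and you assign no direction. And if it costs you colonies only when securin is degraded, reverse your expectation: call the variants that give more colonies probably less active, and those that give fewer probably more active.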